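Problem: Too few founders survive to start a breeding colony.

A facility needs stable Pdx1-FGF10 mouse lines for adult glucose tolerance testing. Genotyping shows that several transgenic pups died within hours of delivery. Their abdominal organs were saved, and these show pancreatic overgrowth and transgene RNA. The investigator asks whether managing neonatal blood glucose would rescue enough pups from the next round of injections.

Action: Examine the lungs before planning a metabolic rescue. Pdx1 is faintly active in lung buds, and FGF10 appears to keep those cells from disappearing. Severe, potentially lethal lung malformation should be anticipated in about one founder in two, and abdominal samples cannot reveal it. Collect the next founders at E18.5 with nontransgenic siblings. Check each lobe individually by histology and transgene-specific in situ hybridization at several depths, as the lesion may occupy only one. If lungs are affected, glucose management will not correct them, so consider inducing expression after birth.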